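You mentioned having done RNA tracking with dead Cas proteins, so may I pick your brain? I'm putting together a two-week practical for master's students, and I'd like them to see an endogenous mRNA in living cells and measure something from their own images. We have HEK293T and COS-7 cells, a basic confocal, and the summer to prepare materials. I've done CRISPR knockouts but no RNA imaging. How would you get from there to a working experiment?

I haven't done bench work myself, but I'd have students watch ACTB mRNA gather in stress granules, using dPspCas13b-EGFP. Granules are easy to see on a basic confocal, whereas single transcripts would be beyond it. Use COS-7 for imaging because they are flat, and check that your guides match the green monkey sequence.

Over the summer:

- Get a nuclear-localised dPspCas13b-EGFP, its guide backbone and a red G3BP1 granule marker. Guide cloning is much like what you did for knockouts, and no PAMmer is needed.
- Clone three or four ACTB 3' UTR guides and a non-targeting control. Spacers must be antisense to the mRNA.
- Titrate the dCas13 plasmid from about 25 to 200 ng per 35 mm glass-bottomed dish, with 1 µg of guide plasmid. Dim cells give the best contrast.
- After 24 to 48 hours, add 0.5 mM sodium arsenite and image for 60 minutes at 37 °C. Staff should handle the arsenite, or you can try 0.4 M sorbitol.
- Confirm the best guide against ACTB smFISH. It must clearly beat the non-targeting control, since Cas proteins can enter granules on their own.

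In week one, students can transfect, learn the confocal and record time courses. In week two, they repeat the experiment and use Fiji to measure the granule-to-cytoplasm GFP ratio in about 20 cells per guide, blinded, drawing masks from the G3BP1 channel. Expect modest enrichment, as most ACTB mRNA stays outside granules. Keep G3BP1 expression low too, because excess produces granules without stress.

If the contrast is poor by midsummer, switch to NEAT1 in HEK293T using established dPspCas13b guides. It is noncoding, but gives distinct nuclear foci to count and track. Either way, save fixed slides and a good dataset so that a failed transfection doesn't leave anyone without results.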